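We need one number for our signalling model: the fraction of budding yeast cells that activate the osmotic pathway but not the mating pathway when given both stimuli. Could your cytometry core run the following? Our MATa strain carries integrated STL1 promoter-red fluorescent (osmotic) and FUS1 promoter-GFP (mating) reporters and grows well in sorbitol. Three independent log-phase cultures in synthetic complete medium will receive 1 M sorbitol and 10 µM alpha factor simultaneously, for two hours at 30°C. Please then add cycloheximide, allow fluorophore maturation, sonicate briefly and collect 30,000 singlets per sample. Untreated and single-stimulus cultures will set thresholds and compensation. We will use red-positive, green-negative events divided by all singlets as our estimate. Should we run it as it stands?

I need a red-positive, green-negative event to mean a cell that activated the osmotic pathway and could have reported mating signalling, but didn't. What else could land in that quadrant?

Immature GFP could, but the cycloheximide chase covers that. The osmotic response is transient, but a stable fluorescent protein should retain the record for two hours. Sorbitol delays translation and pheromone responses, though a strain that grows well in it should adapt well within that window, and the number is in any case specific to that time. Pheromone degradation is an unlikely explanation at 10 µM in a dilute log-phase culture. Sonication and singlet gating handle clumps, the single stimuli handle spillover, and 30,000 events give a counting error below 0.3 percentage points.

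That leaves the assumption that every singlet is a living cell. Nothing in the protocol establishes it. Good growth in sorbitol tells me about sorbitol alone, whereas these cells also get a high pheromone dose, which can itself kill some yeast. They will be remodelling their walls for mating while losing and then rebuilding turgor, and afterwards they sit in cycloheximide and are sonicated.

Where would a dead cell fall? Dead yeast often keep their shape, so they can pass a singlet gate. They can also become more autofluorescent, including in the red, while lacking or losing GFP. A cell that made red protein early and died before making green would look similar. Either could be scored as exactly the phenotype the model needs.

Would the controls catch this? They set thresholds for untreated and singly treated cells, so they cannot measure death peculiar to the combination. Replicates would simply reproduce it. I don't know how much death there will be, but if true osmotic-only cells were 2% and dead cells added 5%, most of the estimate would be artefact.

I would therefore run it with two additions. I'd stain every sample with a viability dye spectrally separate from both reporters, and report live red-positive, green-negative cells over live singlets, with the dead fraction alongside. I'd also put the reporter-free parent through the same double treatment, to check that no red autofluorescent events survive the live gate.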